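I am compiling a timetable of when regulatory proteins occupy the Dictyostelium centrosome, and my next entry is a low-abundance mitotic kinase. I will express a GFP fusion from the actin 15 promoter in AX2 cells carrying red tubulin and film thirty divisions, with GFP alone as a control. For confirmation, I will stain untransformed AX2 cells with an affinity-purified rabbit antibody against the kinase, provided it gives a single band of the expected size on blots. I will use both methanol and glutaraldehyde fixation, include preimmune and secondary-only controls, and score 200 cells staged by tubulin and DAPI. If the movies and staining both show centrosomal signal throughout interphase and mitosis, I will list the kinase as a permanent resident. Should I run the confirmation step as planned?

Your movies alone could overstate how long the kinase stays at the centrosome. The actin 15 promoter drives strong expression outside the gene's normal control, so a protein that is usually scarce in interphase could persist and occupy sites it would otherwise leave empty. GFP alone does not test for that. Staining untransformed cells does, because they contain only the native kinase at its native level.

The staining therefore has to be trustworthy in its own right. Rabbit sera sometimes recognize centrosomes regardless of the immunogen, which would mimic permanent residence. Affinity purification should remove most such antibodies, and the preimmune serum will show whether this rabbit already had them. That leaves antibodies raised against the kinase that also bind something else. They would survive purification and be missing from the preimmune serum. What would their staining look like? The centrosome is packed with coiled-coil structural proteins, many of them present throughout the cycle, so binding to one could give a spot in every cell with either fixative. If that protein were close to the kinase in size, the blot would still show one band. Both of your methods can therefore err toward permanence, and no special coincidence of timing is needed for them to agree. This is only a possibility for your antibody, but none of the planned controls tests it.

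No, I would not use this staining as the confirmation. Tag the endogenous gene with mNeonGreen under its own promoter, verify the locus by PCR, and film that line with red tubulin, starting before mitosis so that you catch any arrival. Two tandem copies of the tag will help if one is too faint. Provided the line grows and divides like its parent, let it decide the entry, and leave native timing open until then.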